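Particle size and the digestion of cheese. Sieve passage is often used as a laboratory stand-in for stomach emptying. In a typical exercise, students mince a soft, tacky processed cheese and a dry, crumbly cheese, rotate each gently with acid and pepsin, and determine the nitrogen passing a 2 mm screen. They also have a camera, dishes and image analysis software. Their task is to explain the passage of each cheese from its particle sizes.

A quick measurement of rinsed or undigested particles could predict complete passage for a cheese that stays on the screen. Sticky fragments can remain joined during mild rotation, as in pH 3 whey gel, and the screen retains the entire mass. Therefore, photograph gently poured digesta first, in their original liquid. Count each group that moves together as one particle, calculate its diameter as 2√(area/π), and find the area fraction above 2 mm. Disperse and rephotograph afterward to reveal the constituent fragments. Evidence for this approach is slight, so check it against sieve residues from replicate tubes.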